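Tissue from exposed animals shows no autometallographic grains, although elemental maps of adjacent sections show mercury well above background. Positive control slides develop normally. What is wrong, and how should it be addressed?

Most likely nothing has failed. Autometallography detects mercury sulphide and selenide clusters, whereas elemental maps show total mercury, including methylmercury and thiol-bound mercury that won't develop.

- Check the chemical form first, by measuring methylmercury and inorganic mercury in frozen tissue. Mostly methylmercury would explain the result, and little overlap with selenium on the maps is a useful hint.
- Deposits may be too small or sparse. Try 60, 90 and 120 minutes at 26 °C beside unexposed tissue, and inspect under darkfield.
- Processing may have removed or masked them. If your controls were handled differently, compare cryosections or briefly fixed tissue.

If the slides stay blank, use the maps for localisation and report "no autometallographically detectable mercury". In future experiments, longer survival after dosing gives deposits time to form.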